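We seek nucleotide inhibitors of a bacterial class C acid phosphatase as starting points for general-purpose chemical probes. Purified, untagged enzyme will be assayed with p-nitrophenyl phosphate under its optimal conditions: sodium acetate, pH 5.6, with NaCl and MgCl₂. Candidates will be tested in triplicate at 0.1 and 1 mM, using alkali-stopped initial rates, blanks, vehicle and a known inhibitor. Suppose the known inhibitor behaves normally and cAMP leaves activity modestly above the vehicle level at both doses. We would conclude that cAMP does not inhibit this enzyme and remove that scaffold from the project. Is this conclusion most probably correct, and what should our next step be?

Could the assay simply have failed? I doubt it. The known inhibitor works, the blanks cover background color, and alkali makes the nitrophenol readout independent of reaction pH. The enzyme has no tag to interfere. Could cAMP be stripping magnesium? It binds that ion weakly, and stripping it should lower activity anyway. So I accept the measurement.

But why is activity above vehicle? An inert compound should leave it unchanged. A small pipetting offset could do this, yet the rise appears at both doses. I have to consider that cAMP interacts with the enzyme.

Could a bound nucleotide speed up the reaction? Class C enzymes work through a phosphorylated aspartate. Nitrophenol leaves first, and the phosphate is removed afterward. With such a good leaving group, that second step may limit turnover. A ligand in the nucleoside pocket could help water attack or accept the phosphate itself. I would then see more yellow product. The same ligand could also bind free enzyme and block substrate entry. The net effect would depend on which step is slowest.

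Would that balance hold elsewhere? I can't assume so. Substrate identity, substrate concentration and pH can all shift it. You have tested one artificial substrate at the acidic optimum. A general-purpose probe will often meet natural nucleotides near neutral pH. There, a weak activator could become an inhibitor.

How far does the conclusion reach, then? It is very probably right for this assay. I would not call it probably right for the enzyme in general. My mechanism is an inference, and inhibition elsewhere is a real possibility rather than a certainty.

I would keep the scaffold for one more experiment. Run a cAMP dose series at pH 5.6 and near pH 7.5. Use both your current substrate and AMP, each at or below its Km, and measure phosphate release. Drop cAMP if it inhibits in none of these conditions.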